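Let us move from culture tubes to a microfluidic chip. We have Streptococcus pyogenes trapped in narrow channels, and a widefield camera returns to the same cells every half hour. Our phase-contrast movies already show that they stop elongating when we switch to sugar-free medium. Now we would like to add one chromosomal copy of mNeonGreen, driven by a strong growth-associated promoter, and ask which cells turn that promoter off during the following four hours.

The chip lets you follow a cell, but you still have to see it. Many of you would add the ASV version of the ssrA degradation tag. In this organism, that leaves almost nothing to image. Use the species' own tag ending in LDD. You may know it as the stable control, yet here it keeps cells visible and loses about half its signal in three hours without translation. That estimate comes from limited bulk measurements, so check visibility against promoterless cells, and block translation on the chip to calibrate fading at your exposure settings.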